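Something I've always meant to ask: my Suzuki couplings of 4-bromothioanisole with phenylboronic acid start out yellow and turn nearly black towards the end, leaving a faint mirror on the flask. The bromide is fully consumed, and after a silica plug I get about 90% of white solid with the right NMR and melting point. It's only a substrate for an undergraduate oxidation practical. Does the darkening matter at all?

No, it doesn't matter here. The black material and the mirror are palladium metal. As the bromide runs out, palladium(0) has nothing left to react with, so it clumps together and plates onto the glass. That's a very common end to a Suzuki coupling, and with full conversion and 90% of white solid with the right NMR and melting point, I'd keep the procedure as it is.

Darkening would only deserve attention if it came early and the reaction stalled with bromide remaining, in which case better degassing and fresh catalyst are the first things to try. If a batch ever comes through the plug grey, filter a solution through Celite and recrystallise it, particularly if the students use hydrogen peroxide, which palladium decomposes.

Put the black residues and used silica in the metal waste, and clean off the mirror before the flask goes back into general use, since leftover palladium can catalyse someone else's reaction.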